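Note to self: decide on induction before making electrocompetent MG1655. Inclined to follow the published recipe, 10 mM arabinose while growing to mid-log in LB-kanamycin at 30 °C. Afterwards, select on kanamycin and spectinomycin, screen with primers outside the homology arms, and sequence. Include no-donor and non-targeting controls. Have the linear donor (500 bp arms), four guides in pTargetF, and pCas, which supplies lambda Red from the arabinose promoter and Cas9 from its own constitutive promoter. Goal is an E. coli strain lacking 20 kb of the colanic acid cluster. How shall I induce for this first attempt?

Cas9 is constitutive in pCas, so cutting can begin soon after pTargetF enters, and Red needs to be present already. Adding arabinose while growing the competent cells gives that order of events. There is no chromosome-targeting guide during that growth, and 30 °C maintains the temperature-sensitive plasmid.

Say I get colonies on kanamycin and spectinomycin. They could be escapers with a damaged guide or inactive Cas9, but the no-donor plate shows that background, and escapers would not give the short deletion product. Leftover donor cannot produce that band either, because the primers sit outside the arms. The intact 20 kb locus will not amplify in an ordinary colony PCR, so I am looking for a positive band of the predicted size, which sequencing then confirms. A convincing false success looks unlikely.

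Say instead the plates are empty. Poor competence would show on the non-targeting control. If that control grew well, I would suspect cutting without repair, and insufficient Red becomes a candidate. MG1655 can consume arabinose, unlike some common recombineering hosts, so could the inducer run out? Ten millimolar is about 1.5 grams per litre, and a culture reaching only mid-log in LB has made too little biomass to be likely to exhaust that. Plain LB also has too little glucose for serious repression. I see no good reason to raise the dose or titrate it first.

Prolonged Red expression carries some risk of toxicity and unwanted mutations, but this is a single growth to mid-log. The deletion's size may reduce recovery, though 500 bp arms and Cas9 killing of unedited cells are well suited to it, and I need only one correct clone. Colanic acid is dispensable under these conditions, so the intended strain should be viable. Four guides also make it unlikely that one poor cutter will sink the attempt.

I'll induce with 10 mM arabinose during growth in LB-kanamycin at 30 °C, harvest at mid-log, and electroporate with the controls already planned.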